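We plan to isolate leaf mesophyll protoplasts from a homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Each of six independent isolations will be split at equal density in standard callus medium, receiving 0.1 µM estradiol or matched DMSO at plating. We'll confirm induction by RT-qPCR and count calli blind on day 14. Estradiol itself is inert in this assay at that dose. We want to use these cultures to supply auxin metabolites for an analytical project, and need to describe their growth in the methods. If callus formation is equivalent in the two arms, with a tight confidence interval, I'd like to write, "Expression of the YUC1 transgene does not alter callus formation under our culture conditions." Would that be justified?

If YUC1 expression has no effect on callus formation, you would see induction by RT-qPCR and equivalent counts in the two arms. Six split isolations, blind counting and a tight interval would make that equivalence convincing, and you have already excluded an effect of estradiol itself. What matters is whether you could get the same result even though the transgene does affect growth.

Standard callus medium normally contains auxin, which could mask any contribution from YUC1. That would limit the biological interpretation, but your phrase "under our culture conditions" covers it.

The harder problem is that both arms carry the transgene, and DMSO does not guarantee that it is silent. XVE is often tightly controlled, but basal expression depends on the insertion and cell state, and nothing you describe establishes it in these protoplasts. Because YUC1 is an enzyme making a potent hormone, a little expression over 14 days could alter callus formation, with further expression adding nothing. The arms would then match while both differed from cells without the transgene. Even a large fold induction by RT-qPCR would not exclude this, since it shows that expression rose without showing that the starting level was inactive.

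That is only a risk, but your sentence depends on its absence. Testing it would require a comparison with cells lacking the YUC1 transgene, which is unnecessary work when you only need to describe cultures used to supply metabolites.

Keep the experiment as planned and narrow the wording. If induction is confirmed and the counts are equivalent, write, "Estradiol induction of YUC1 did not alter day-14 callus formation relative to DMSO-treated cultures of the same line under our culture conditions," and give the difference with its confidence interval.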